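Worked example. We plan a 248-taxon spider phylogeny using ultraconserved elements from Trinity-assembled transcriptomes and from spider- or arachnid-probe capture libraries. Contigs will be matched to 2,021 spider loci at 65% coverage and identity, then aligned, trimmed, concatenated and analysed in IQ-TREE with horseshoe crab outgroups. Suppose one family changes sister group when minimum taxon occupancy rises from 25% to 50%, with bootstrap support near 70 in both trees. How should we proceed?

Ultraconserved element methods were developed on vertebrate genomic DNA, where many loci are noncoding and would be absent from transcriptomes. Combining sources therefore requires that the loci be expressed. Spider elements largely meet that requirement because most are exonic, so transcripts and capture libraries recover homologous cores.

The sources still differ in intronic flanks and in which loci they recover. To group taxa by source, those differences would have to outweigh the signal in hundreds of shared loci. Trimming removes much of the unmatched flank, and missing data mainly reduce resolution, so wholesale clustering by source is unlikely. A small bias could tip a very short branch, but ordinary sampling of loci already explains this change. Raising occupancy discards many loci, and support near 70 is weak, especially for ultrafast bootstraps, where about 95 is the usual threshold.

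The combined analysis should proceed, with this family's placement reported as unresolved and both alternatives shown. Neither threshold deserves preference on these values. Useful follow-ups are a topology test on each matrix, concordance factors, a coalescent analysis, and a check that the competing sisters do not simply track data source. Relationships strongly supported in both trees can stand.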